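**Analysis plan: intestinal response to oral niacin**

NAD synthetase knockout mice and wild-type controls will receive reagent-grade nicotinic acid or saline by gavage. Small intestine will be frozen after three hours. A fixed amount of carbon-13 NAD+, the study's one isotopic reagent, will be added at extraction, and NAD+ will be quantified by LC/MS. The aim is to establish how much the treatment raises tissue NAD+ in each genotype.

Each reading arises as the ratio of the tissue's NAD+ signal to that of the added standard. A rise can be missed in these knockouts when the dose is ring-labeled and only labeled NAD+ is counted. Here the dose carries no label, so old and new NAD+ share one peak and the ratio reflects the entire pool.

We will therefore use the standard analysis. Ratios will be converted to amounts with a calibration curve and divided by tissue mass. For each genotype, we will report the treated mean minus the saline mean, with its confidence interval.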